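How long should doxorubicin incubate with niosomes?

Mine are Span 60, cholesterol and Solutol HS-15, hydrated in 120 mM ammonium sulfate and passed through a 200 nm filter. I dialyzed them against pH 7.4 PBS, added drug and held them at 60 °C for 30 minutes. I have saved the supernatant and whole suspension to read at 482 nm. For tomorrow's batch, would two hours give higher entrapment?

Your 60 °C bath stands out, because it suits rigid liposomes but appears to empty these niosomes of their gradient. Longer heating is unlikely to help. Use room temperature, protect from light, and find the peak by sampling at 15, 30 and 60 minutes. Also replace the PBS with 0.1 M Tris, pH 9.0, right before loading, which should approximately double entrapment. Some of that happens even without a gradient, so run an all-Tris vesicle control. This advice rests on few preparations, so check it against your current procedure.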